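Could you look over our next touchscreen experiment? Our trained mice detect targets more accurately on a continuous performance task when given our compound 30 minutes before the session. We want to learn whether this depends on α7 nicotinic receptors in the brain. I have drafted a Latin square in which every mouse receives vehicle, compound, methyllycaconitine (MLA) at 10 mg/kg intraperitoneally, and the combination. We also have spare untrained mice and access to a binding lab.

An effect that survives an antagonist tells you something only if the antagonist occupied most of the receptors. Injected MLA enters the brain poorly, and your dose might cover just one α7 receptor in six. Under simple competition, occupancy f multiplies the required agonist concentration by 1/(1 − f). That means about 1.2-fold for such coverage, against 50-fold at 98%. A crossover improves precision but leaves this weakness untouched.

I would keep your square and build it this way.

1. Use NS-6740, which enters the brain readily and desensitizes α7 with little channel opening. Expect near saturation at 10 mg/kg subcutaneously.

2. Establish in vitro that it inhibits the α7 currents your compound evokes. Test it at your compound's other targets too, since micromolar concentrations inhibit 5-HT3A.

3. Give most attention to measuring occupancy. Dose about four spare mice per level, plus vehicle controls, by the planned route, and collect forebrain when the session would begin. Incubate homogenate with 0.5–1 nM tritiated A-585539 for five minutes at 4°C and filter. Subtract the binding left with excess MLA, then calculate 100 × (1 − treated specific binding/vehicle specific binding). Try other incubation times, because blocker dissociation lowers the estimate.

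4. Give a nearly saturating dose 10 minutes ahead of the lowest compound dose that reliably improves accuracy. Confirm that performance returns to baseline between treatments.

5. Check that NS-6740 alone leaves accuracy and activity unchanged, and that it blocks an established α7 agonist in this task.

Losing the benefit would then support α7 involvement, while keeping it despite verified blockade would argue against a need for channel activation. Knockouts can address other α7 signaling that NS-6740 may spare.

Experience with systemic MLA is mixed, and its occupancy has seldom been measured. Add an MLA group to step 3 to see what it achieves in your colony.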